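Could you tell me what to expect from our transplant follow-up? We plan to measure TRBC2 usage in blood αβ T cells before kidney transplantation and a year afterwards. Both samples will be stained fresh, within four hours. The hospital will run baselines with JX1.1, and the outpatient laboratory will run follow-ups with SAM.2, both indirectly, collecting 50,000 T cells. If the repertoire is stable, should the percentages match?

Storage damage is the usual fear in a year-long comparison, but staining everything fresh disposes of that. I'm more concerned that your detector changes along with your time point. If the second detector overlooks more faint positives, its lower sensitivity reads as a decline.

Anti-TRBC2 clones can differ in just this way. Where JX1.1 finds a little over 60%, SAM.2 may find a few points fewer or over twenty fewer, depending on the person. You could end up blaming immunosuppression for a fall that never occurred, and expressing counts relative to TRBC1 plus TRBC2 single positives won't cancel it. The gap isn't consistent across laboratories, so test your own reagents.

Send split samples from several healthy donors to both sites. Add directly conjugated JOVI.1 for TRBC1, confirm that the other antibodies don't weaken it, and gate live, single CD3+TCRγδ− cells. Choose one TRBC2 reagent that gives two well-separated clusters and about 3% double negatives or fewer at both sites. Reserve TRBC1-only estimates for healthy controls with two clean peaks, since patients can show misleading dim subsets. Use the same validated pair at both visits, counting against all αβ T cells.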